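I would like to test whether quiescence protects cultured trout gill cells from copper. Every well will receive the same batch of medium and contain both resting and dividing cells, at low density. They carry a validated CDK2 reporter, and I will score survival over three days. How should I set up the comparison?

People usually fret about medium binding the copper, but your resting and dividing cells share wells and hence the same available dose.

I would ask instead whether either group will split into unlike parts, because their average can disguise a strong effect. A wrong-sided rubber hand feels less like one's own yet still seems to feel touch, so averaging those ratings obscures the change. Stressed mammalian epithelial cells often stop cycling and then survive better. If yours do, the dividing group will gain protected members and you will underestimate the benefit.

Measure that conversion, since starting labels alone cannot exclude protection. Follow CDK2 for all three days and separate already quiescent, converting and persistently cycling lineages. Check the comparison among cells still alive after most conversions. Then test cells unable to enter quiescence, with and without copper. A p21 knockout is a candidate, but confirm that it works that way in trout.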